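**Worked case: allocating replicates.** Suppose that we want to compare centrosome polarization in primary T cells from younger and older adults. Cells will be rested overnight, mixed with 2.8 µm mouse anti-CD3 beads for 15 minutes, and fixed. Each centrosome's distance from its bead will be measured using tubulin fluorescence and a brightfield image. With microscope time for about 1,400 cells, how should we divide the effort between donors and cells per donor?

Before dividing anything, notice that the bead is standing in for a place on the cell surface, although nothing holds it there. A landmark that slips into the interior is surrounded by cytoplasm, so much more of the cell lies close to it by chance. Replication cannot remove this error, because every replicate shares it.

Here, whichever age group takes up more beads could appear to polarize better, and adding donors would only make the wrong conclusion more convincing. Brightfield images may not reveal the problem. Jurkat cells can engulf anti-CD3 beads efficiently enough to warrant a flat stimulus, and primary human T cells can partly or fully engulf 2.8 µm beads within minutes. How often ours will do so has to be measured.

The first session should therefore go to a pilot in both age groups. After fixation but before permeabilization, add fluorescent anti-mouse IgG, which labels exposed beads and leaves enclosed ones unlabeled. Take z-stacks with a cortical actin stain, and report the fraction engulfed or deeply wrapped. If uptake is rare, score only confirmed surface contacts. If it is common, move to antibody-coated glass, since the remaining cells may be unrepresentative. Then budget at least 70 cells per donor, and spread the effort over as many donors as that allows.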